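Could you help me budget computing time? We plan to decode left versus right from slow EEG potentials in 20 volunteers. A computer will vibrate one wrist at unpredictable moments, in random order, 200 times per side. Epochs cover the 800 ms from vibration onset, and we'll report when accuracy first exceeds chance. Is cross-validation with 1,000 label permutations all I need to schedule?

Class imbalance is the usual worry, but your sides have equal counts.

An onset read from slow, aligned signals does resemble a known trap, where a score grows with signal memory and gets read as foresight. That requires looking backward from an event that the subject's own state helped trigger. Accuracy can then ramp up without any forecast, over a span reflecting relaxation time, and you would need action-independent windows and a null with matched dynamics.

Your epochs follow a stimulus whose side and time the computer picks. Earlier brain states can't sort themselves into your classes, so permutation is the right null. Schedule the 1,000 runs, repeating the cross-validation in each, and threshold on the maximum statistic across time points as usual.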